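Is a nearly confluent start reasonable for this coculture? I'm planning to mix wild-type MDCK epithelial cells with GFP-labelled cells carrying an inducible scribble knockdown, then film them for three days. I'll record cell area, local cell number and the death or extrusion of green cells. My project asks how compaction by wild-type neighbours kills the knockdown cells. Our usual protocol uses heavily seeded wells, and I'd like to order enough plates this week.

Yes, keep your usual dense seeding.

There is a setting where it can mislead. In mouse embryonic stem cells differentiating in N2B27, crowding weakens the elimination of Bmpr1a−/− cells mixed equally with wild-type cells. Labs get different results on that, so someone running that assay should start sparsely and check several densities against matched monocultures.

You, however, are studying death by compaction. In mechanical competition, being squeezed is what eliminates the losers, so a packed monolayer supplies the very stimulus you want to measure. Thinning the culture would delay or reduce it.

Seed the mixture as your protocol specifies, along with monocultures of both lines at the same total density. Give all wells the same induction and feeding. Track the area of green cells and the packing of their neighbours, then relate those measurements to deaths and extrusions per green cell over time. Use the knockdown monocultures to see how much death occurs without wild-type neighbours. Order the plates and go ahead with the nearly confluent start.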